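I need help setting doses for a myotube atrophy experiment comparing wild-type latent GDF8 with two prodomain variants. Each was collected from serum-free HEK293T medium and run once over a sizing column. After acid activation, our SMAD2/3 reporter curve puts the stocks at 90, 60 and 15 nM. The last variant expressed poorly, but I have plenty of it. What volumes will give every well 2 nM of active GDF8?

Remeasure the stocks before calculating volumes. Acid can also activate host material that drives this reporter, and that material would pass for GDF8 on your curve. Your weakest stock is most at risk, so its wells could receive the least GDF8 and the most contaminant.

Purify empty-vector medium identically, matching starting volume, fractions and concentration factor. Hold this mock, each stock and buffer at pH 2.5 for an hour, then neutralize. Assay non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist, confirming that it silences a comparable dose of standard.

Convert the readings to GDF8 equivalents first. The usable stock concentration is (unblocked equivalents − blocked equivalents) × dilution factor. Dilutions should agree, standard added to activated mock should be recovered, and the signal surviving GASP1 should resemble the mock. Also confirm GASP1-sensitive activation without acid, using reporter cells transfected a day earlier with the protease TLL2.

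Then add a volume equal to 2 nM × final well volume ÷ usable concentration. If background dominates any stock, purify it further before dosing.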